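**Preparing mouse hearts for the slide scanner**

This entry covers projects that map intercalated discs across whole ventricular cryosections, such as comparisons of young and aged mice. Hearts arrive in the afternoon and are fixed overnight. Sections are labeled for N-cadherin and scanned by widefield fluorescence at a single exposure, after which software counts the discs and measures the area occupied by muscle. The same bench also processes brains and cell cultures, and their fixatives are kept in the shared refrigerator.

1. Combine 7.5 mL of 40% glyoxal with 92.5 mL PBS, because additive-free 3% glyoxal preserves disc labeling well.
2. Do not substitute acidified brain or cell fixatives. Under 1% acetic acid can reduce N-cadherin contrast severalfold, hiding discs from the software, and 9% glyoxal/8% acetic acid also shrinks muscle area.
3. Perfuse with PBS to clear blood, then with fixative, and soak overnight at 4°C.
4. Pilot each new antibody against short and overnight paraformaldehyde fixation, testing acid and ethanol individually, because evidence is limited and some targets gain nothing.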